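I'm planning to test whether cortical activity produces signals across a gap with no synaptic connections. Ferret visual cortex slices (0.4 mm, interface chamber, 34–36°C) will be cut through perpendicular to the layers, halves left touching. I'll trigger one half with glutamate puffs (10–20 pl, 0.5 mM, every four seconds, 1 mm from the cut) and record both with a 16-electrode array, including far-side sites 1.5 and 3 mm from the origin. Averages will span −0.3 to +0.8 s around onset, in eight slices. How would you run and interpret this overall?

I'd run it as planned and read time-locked far-side signals as electric field spread across the cut. Could the glutamate itself get over there? It diffuses only roughly 50 µm in 0.8 seconds, and covering 1 mm takes many minutes. Each puff also holds just 5–10 femtomoles, which would dilute to nanomolar levels over that distance even before uptake, and any slow accumulation wouldn't be locked to onset. So diffusion can't explain those averages.

I'd compare latency and amplitude across electrodes, treating each slice as one replicate. Passive field spread should appear with essentially no lag behind the source and be smaller at 3 mm than at 1.5 mm.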